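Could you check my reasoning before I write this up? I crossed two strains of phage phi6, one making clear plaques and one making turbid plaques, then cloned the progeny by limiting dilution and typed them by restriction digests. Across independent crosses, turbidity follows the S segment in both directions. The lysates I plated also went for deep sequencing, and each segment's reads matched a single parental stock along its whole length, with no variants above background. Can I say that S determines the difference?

A digest samples only a few sites, so it can miss both a second parental version of a segment and new mutations. That matters when limiting dilution has seeded a culture with several particles and the digest is the only evidence of genotype. In that case, you would sequence the tested stock and confirm the phenotype in re-purified clones before naming a segment.

You, however, already have full-length reads from the very lysates you plated. A mixture would have shown both parental alleles at several positions along a segment, and an acquired mutation would have shown as a difference from your parental stocks. You found neither. Your independent crosses and reciprocal genotypes also agree, so another round of purification would add little.

Go ahead with the ordinary analysis. Tabulate the origin of L, M and S beside the plaque type of each clone, and show that only S tracks turbidity throughout. Report that S determines the difference between these two strains, and give the sequencing depth in your methods.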